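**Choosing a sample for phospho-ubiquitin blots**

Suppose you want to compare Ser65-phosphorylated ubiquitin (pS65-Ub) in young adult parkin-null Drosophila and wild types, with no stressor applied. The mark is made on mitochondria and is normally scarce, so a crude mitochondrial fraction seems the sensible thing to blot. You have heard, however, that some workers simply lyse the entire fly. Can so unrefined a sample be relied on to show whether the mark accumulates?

Lyse the flies whole. The accumulation in untreated parkin nulls is strong, and direct lysate shows it readily. Crude mitochondrial fractions show no substantial increase over wild type, so enriching first leads to the wrong conclusion.

Place 5–20 flies in 180 µL of cold RIPA buffer (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS) containing protease and phosphatase inhibitors. Disrupt them with 1.4 mm ceramic beads in three 10-second bursts, cooling in between, and leave them on ice for 10 minutes. Centrifuge at 21,000 × g for 5 minutes, then centrifuge the supernatant for another 10. Blot 30 µg of protein, including a Pink1-null sample to establish that the signal is pS65-Ub.

Fractions do reveal the mark in aged wild types and after paraquat treatment, but success there does not validate them for untreated nulls. If you require fractions, divide a batch of each genotype between the two preparations, blot equal protein on one membrane at one exposure, and accept them only if the mutant's excess survives. For the comparison proposed here, use whole lysate.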